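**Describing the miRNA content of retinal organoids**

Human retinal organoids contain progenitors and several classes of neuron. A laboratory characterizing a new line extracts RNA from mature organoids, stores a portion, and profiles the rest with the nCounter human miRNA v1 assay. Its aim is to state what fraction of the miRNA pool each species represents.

Select qPCR targets from the tissue's biology as well as its counts, because checking only strong signals cannot expose omissions. The v1 assay can overlook miR-124 even where it predominates. Evidence is limited to induced neurons, so test the stored RNA.

If an abundant species was missed, measure it alongside at least two anchor miRNAs quantified well by both platforms. Within each sample, calculate anchor counts × 2^(anchor Cq − target Cq) and average over anchors. Substitute this approximate value, label it qPCR-derived, and recompute all shares, since the omission inflated every other one.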